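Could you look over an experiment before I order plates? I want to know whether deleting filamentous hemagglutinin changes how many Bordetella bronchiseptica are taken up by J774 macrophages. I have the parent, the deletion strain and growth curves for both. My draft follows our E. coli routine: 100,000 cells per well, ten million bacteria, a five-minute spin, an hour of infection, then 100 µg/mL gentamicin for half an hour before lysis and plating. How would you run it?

Colonies in this experiment come from every bacterium that escapes the drug, whether it sheltered inside a macrophage or simply survived outside. Your ten million bacteria may yield only about a thousand intracellular colony-forming units (CFU). Killing 99.9% would leave ten thousand outside, enough to make a twofold difference look like 1.1-fold. Washing helps, but adherent bacteria stay, and your strains may adhere differently. Settling the dose therefore matters most.

1. Plan on 1 mg/mL gentamicin for 30 minutes at 37 °C, using 20 µL of 50 mg/mL stock per mL of final volume. This figure rests on one strain background and one cell line, and survival at lower doses is unquantified.

2. Verify it for both strains. Incubate the full inoculum in cell-free assay medium with 0.25, 0.5, 1 and 2 mg/mL for 30 minutes. Wash away the drug and plate each sample entirely. Use the lowest concentration that reproducibly clears both.

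3. Drop the spin, and infect at about 100 bacteria per cell for one hour. Forced contact speeds damage, which can begin within 20 minutes. Necrotic macrophages admit gentamicin, making uptake look low.

4. After the antibiotic step and before lysis, measure lactate dehydrogenase in the medium. If it exceeds uninfected controls, reduce the inoculum or infection time.

5. Wash, lyse in 0.5% Triton X-100 and plate. Calculate percent recovery as 100 × recovered CFU / input CFU.

6. Multiply input CFU by the cell-free surviving fraction. This background must fall far below your smallest recovered count.

7. Confirm any strain difference by microscopy that separates internal from surface bacteria, because concentrated gentamicin might reach internalized ones too.

8. In parallel wells, add 40–100 nM bafilomycin A1 with the gentamicin. Higher counts would suggest lysosomal killing during that step.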